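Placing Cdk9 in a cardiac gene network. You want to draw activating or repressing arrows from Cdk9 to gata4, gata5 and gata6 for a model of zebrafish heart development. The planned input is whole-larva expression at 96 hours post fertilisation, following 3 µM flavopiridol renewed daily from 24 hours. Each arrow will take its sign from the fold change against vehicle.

Problem: The signs depend on the collection time. With this dosing, gata4 lies below control levels at first and above them later, whereas gata5 and gata6 match controls after a day and then climb. Polymerase II Ser2 phosphorylation drops but has normalised by 96 hours. Endpoint data alone could give you three unjustified repressing arrows, and every simulation would inherit them.

Procedure:

1. Above all, obtain samples from the first few hours of exposure to set beside the final ones. Raise vehicle controls to each age.
2. Assay the three transcripts and phospho-Ser2 on both occasions, ideally with total polymerase II. An endpoint blot is no substitute, since MCL1 mRNA in colon cancer cells rebounds within a day of CDK2/9 inhibitor treatment while phosphorylation remains low.
3. Normalise RNA to a reference validated under the drug, which can depress housekeeping genes.
4. Sort each gene using the rules below.

Interpretation:

- When phosphorylation shows no fall at either time, draw nothing until you have an effective dose.
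- When phosphorylation is equally low at both times and the expression change is sustained, keep the endpoint value.
- When phosphorylation has recovered, or the expression change shrinks, inverts or arises only late, enter the endpoint as a response to prolonged exposure, with no cause specified.
- When the times conflict, pencil in the sign from the earliest verifiably inhibited sample, as a starting hypothesis. A fall there suggests an activating arrow.

Before finalising: Flavopiridol inhibits several kinases, so test each candidate arrow by depleting Cdk9 genetically. Measure the remaining protein, and do not discard an arrow because a weak knockdown left the transcript unchanged. Build the model from the arrows on which the early drug response and the genetics agree.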